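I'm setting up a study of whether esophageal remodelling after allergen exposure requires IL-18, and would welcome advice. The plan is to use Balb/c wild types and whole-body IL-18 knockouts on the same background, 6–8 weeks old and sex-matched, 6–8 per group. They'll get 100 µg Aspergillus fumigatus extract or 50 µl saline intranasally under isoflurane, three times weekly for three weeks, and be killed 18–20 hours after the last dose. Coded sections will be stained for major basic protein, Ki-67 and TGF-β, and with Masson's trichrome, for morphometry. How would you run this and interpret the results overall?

Intranasal dosing is borrowed from airway work and relies on an anaesthetised, Th2-responsive mouse inhaling the allergen. Your Balb/c mice suit that, and this schedule is an established way to induce esophageal eosinophilia. Because the esophageal response is linked to airway sensitisation, though, a whole-body knockout could be protected upstream. That limits where you can place IL-18's action, but still tests whether it is required.

The remodelling readouts come largely from human biopsies, whereas mouse esophagus is thin and keratinised. Could that mislead you? Keratin stains red with trichrome, so it won't be mistaken for blue collagen, and basal cells and lamina propria remain measurable in true cross-sections.

I would run it as planned, giving both extract and saline in 50 µl and sampling matched esophageal levels. Measure eosinophils per mm², Ki-67-positive basal cells, TGF-β-positive cells and collagen area per length of basement membrane, and keep the lungs. Confirm that wild types remodel, then test the genotype-by-allergen interaction. Loss of the response in knockouts supports a requirement for IL-18, a smaller response indicates a contribution, and an equal response suggests it is dispensable here. Fewer eosinophils with unchanged collagen and proliferation would implicate it in recruitment alone.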